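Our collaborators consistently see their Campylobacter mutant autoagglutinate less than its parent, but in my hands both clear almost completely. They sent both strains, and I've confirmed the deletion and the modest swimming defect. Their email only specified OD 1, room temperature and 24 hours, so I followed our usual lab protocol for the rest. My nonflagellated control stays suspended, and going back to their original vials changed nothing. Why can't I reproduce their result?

My best bet is the suspension liquid, which their email left out. A mutant with only a modest swimming defect probably still has flagella, and in PBS or plain Mueller-Hinton (MH) broth it can clear like its parent by 24 hours. A trace of Tween-20 can expose the difference, possibly by weakening adhesion. Your controls make a strain problem or nonspecific settling unlikely.

Ask what they suspend in, and meanwhile compare PBS, MH and MH with 0.002% Tween-20 (10 µL of 1% stock per 5 mL), since the detergent may not help with every mutant. Harvest into MH and set up triplicate glass tubes with 5 mL at OD600 1, including the nonflagellated control. Read the top 1 mL immediately, leave the rest undisturbed at room temperature, and read the top 1 mL at 24 hours. Don't read late, as the gap can close by 48 hours.

If both strains still clear, read separate tubes at 0, 1, 2, 4 and 6 hours and plot the percentage of starting OD. If the mutant lags, confirm it in the best medium and at the best time point with three independent cultures.

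If the curves overlap, these are the differences I'd test, in order:

- The washing may differ. Salt and pH affect clumping, and water washes can reduce it. Compare washed and unwashed cells.
- The cells may be grown differently. Plate or broth, culture age and 37 or 42 °C can all change the cell surface. Use fresh growth of about 18 to 24 hours, and check that it is still spiral and motile.
- The tubes and sampling may differ. A short column clears sooner, and sampling only the very top can miss cells still settling, so match their tube, volume and sampling depth.
- Their room temperature or OD 1 may not be yours. Try a controlled 20 and 25 °C, and a starting OD of 0.5 to slow aggregation.

Also ask for their full bench protocol, raw readings and a photo of the finished tubes, then run their method beside yours from the same harvest. If you still disagree, exchange buffer and media and have them retest the stocks they sent. Campylobacter flagellar glycosylation genes are phase variable, so their working cultures could differ from your vials despite carrying the same deletion.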